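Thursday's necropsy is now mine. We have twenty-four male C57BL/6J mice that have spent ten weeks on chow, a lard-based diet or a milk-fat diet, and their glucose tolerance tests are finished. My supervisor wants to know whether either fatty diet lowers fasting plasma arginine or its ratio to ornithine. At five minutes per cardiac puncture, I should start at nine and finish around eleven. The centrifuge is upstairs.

Ordinarily I would ice the tubes and carry them upstairs together, but by eleven the earliest could read under 20 µM arginine and over 150 µM ornithine. That would be a loss of about four fifths, while diet might lower arginine by a quarter. Arginase is the likely cause, and even cold, cleanly drawn blood is vulnerable.

The centrifuge therefore comes downstairs. While I bleed, a partner will spin each EDTA tube at once, quick-freeze the plasma for storage at −80°C and note the elapsed time. Our submission form will request deproteinization immediately after thawing.

Matching the delays would not rescue batching, since fatty diets can injure the liver and raise plasma arginase. How often the artifact occurs is not established. Before allowing any hold, I would split blood from several mice on each diet and confirm that held portions differ from immediately spun ones by far less than my expected diet effect.

When results arrive, I will check each mouse for very low arginine, high ornithine and an ordinary sum before calculating means.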